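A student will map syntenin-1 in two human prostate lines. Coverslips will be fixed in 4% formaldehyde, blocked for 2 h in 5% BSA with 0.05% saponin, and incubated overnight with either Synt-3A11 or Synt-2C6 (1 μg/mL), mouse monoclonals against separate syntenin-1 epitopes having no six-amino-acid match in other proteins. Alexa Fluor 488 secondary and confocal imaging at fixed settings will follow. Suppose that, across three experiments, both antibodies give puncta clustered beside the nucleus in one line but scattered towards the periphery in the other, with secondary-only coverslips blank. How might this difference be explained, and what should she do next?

The lines most likely differ in where they keep syntenin-1, probably because the endosomes carrying it are positioned differently. She should next identify those compartments and quantify their distribution.

Syntenin-1 binds syndecans, CD63 and ALIX at endosomes and helps form exosomes. Dynein-driven transport gathers late endosomes near the centrosome, beside the nucleus, whereas kinesins carry them outwards. A different transport balance, or association with different endosome populations, would give these patterns.

Could the staining belong to another protein? One monoclonal might cross-react, but two against separate epitopes, neither with a sequence match elsewhere, would have to bind unintended targets that shift identically between the lines. That is very unlikely, and the blank controls exclude background from the secondary.

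She should co-stain for CD63 or LAMP1, EEA1 and the Golgi marker GM130, using antibodies from another species. She can then measure colocalisation and the distance of puncta from the nucleus, scaled to cell size. If the peripheral puncta are CD63-positive, comparing exosome release per cell would test whether their position relates to secretion.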